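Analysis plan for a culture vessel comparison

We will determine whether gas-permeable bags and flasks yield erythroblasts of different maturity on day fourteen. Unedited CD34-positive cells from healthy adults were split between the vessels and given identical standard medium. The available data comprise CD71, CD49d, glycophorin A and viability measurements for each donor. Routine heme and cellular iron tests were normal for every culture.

Maturity will be assigned from the surface markers. Morphological staging with metabolic rescue would take precedence if either arm were heme deficient or iron loaded, because CD71 and CD49d can then decline together without greater maturation. These cultures are normal on both counts, so conventional gating applies. We will calculate the CD71-low, CD49d-low percentage among live glycophorin A-positive cells using fixed gates, and estimate the paired difference across donors with a 95% confidence interval. A higher percentage will be interpreted as a more mature culture at harvest.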